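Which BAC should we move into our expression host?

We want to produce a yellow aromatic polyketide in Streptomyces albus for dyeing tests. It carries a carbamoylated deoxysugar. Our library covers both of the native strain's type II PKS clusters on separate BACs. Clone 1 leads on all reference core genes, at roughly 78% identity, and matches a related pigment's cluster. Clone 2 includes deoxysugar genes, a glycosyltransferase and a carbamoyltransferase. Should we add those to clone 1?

Try clone 2 intact first, provided its minimal PKS and sugar pathway are complete. Because it holds the decoration genes, your first hypothesis should be that it makes the entire pigment. Core similarity largely records ancestry, so the producer can lose every comparison and miss the related database hit. Your hybrid could build the wrong backbone.

Express it with and without a SARP activator, since a blank culture may simply mean silent genes. Experience with this reasoning is limited and mixed, so check by deleting and complementing that cluster's ketosynthase in the native strain.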